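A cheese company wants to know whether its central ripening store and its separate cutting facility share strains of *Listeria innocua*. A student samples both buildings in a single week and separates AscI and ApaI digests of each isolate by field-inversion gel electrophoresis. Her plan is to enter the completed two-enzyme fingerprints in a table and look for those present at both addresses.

**1. What could her plan miss?**

It could miss the commonest shared strain. Whole *L. innocua* clones can fail with ApaI while cutting well with AscI, so they would never enter her table.

**2. How should she check a failure?**

She should repeat once with a fresh plug, confirming that AscI cuts that plug and ApaI cuts a known control.

**3. What if only that isolate's ApaI digest fails again?**

She keeps it, types it as its AscI pattern plus "ApaI non-typeable", and checks matches between buildings by sequencing representatives.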